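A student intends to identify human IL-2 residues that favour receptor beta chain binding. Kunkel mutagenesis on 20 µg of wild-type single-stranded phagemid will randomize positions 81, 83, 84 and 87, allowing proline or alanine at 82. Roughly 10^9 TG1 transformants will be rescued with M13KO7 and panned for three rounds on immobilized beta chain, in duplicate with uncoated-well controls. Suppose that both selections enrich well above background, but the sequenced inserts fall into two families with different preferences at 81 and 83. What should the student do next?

The design encodes 20^4 × 2 = 320,000 proteins, so 10^9 transformants cover it amply, and enrichment over uncoated wells in both selections supports receptor-dependent binding.

Could accidental mutations have created the families? Kunkel mutagenesis copies the template once, without PCR, and its usual by-product is unchanged wild type. Faulty oligonucleotides contribute some deletions, but frameshifts generally abolish display and are lost during panning. Stray substitutions would be scattered across a minority of clones, and any that drove selection would be visible in the inserts already sequenced. They are an unlikely explanation for two patterns at the designed positions.

The natural reading is that there are two ways to favour binding, with the best residue at 81 depending on that at 83. Pooling them could give a hybrid consensus that binds poorly.

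The student should therefore derive a separate consensus for each family, then compare several representatives of each with wild type by display-normalized phage ELISA on beta chain, and measure the affinities of the best as purified proteins.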